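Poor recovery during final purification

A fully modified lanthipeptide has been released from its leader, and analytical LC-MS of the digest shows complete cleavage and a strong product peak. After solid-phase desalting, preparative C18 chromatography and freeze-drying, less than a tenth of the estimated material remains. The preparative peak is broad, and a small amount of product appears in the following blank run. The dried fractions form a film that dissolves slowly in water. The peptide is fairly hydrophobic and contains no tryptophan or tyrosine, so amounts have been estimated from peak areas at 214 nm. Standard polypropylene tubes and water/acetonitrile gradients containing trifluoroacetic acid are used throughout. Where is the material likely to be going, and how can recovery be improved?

Most of it is probably sticking to surfaces or aggregating. The broad peak and carryover implicate the C18 column, while the film suggests that some remains undissolved in your tubes.

- For column losses, switch to C4 or C8 at 40 to 50 °C and finish with a strong wash. If carryover persists, replace a third to half of the acetonitrile with isopropanol, watching the pressure.
- For drying losses, dissolve the film in 50% acetonitrile or a little DMSO before adding water. Use low-binding tubes, and try freeze-drying from 1:1 tert-butanol/water for a fluffier solid.
- For desalting losses, elute with 70 to 80% acetonitrile. Better still, skip the cartridge and inject the clarified digest in as much acetonitrile as binding allows, often 15 to 20%.

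To locate the loss, take a small batch through and compare equivalent portions of the digest, any acidification pellet, cartridge flow-through and eluate, pooled fractions, and redissolved film. Use the same injection solvent and analytical method throughout. Peak areas at 214 nm are fine for this comparison, but absolute amounts need calibration, ideally by amino acid analysis, because dehydro residues also absorb and could inflate your starting estimate.

If recovery stays poor, purify with the leader attached, which often helps solubility, and leave only one short column run after cleavage. Rinse the old tubes with 50% acetonitrile before discarding them, as much of this batch may be recoverable.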